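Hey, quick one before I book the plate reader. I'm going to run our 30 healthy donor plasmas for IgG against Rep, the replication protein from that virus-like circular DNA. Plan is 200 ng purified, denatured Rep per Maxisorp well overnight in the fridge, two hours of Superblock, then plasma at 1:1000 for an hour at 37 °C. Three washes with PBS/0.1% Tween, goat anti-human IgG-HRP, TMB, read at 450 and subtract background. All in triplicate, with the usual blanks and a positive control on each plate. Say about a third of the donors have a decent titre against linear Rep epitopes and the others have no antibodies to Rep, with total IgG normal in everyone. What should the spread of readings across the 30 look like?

Let's start with what lands in each well. Normal plasma has roughly 10 mg/mL of IgG, so at 1:1000 we add about 10 µg/mL. If a decent responder has, as a rough guess, 0.1% of that directed against Rep, we have 10 ng/mL of specific antibody, comfortably detectable with HRP and TMB. Denaturing the antigen suits us because we want linear epitopes, and 200 ng is an ordinary coating amount.

Could the remaining IgG stick and lift our negatives? Denatured protein exposes hydrophobic patches, and a blank without plasma won't subtract that binding. But it would have to rival the specific signal to blur the groups. With this dilution, two hours of blocking, Tween washes and normal total IgG, we should get only a low, slightly variable floor.

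We might also pick up antibodies to bacterial contaminants if the Rep was made in E. coli. That would need appreciable contamination, and with purified protein it is more likely to nudge an occasional negative upwards than to produce a false high group.

So we should see about twenty donors bunched near background and about ten clearly above them, spread more widely because their titres and affinities differ. As a rough guide, the negatives might read 0 to 0.2 after subtraction and the positives several tenths to above 1, depending on development time. The histogram should show a tight low cluster and a broad upper group, perhaps with a borderline donor or two. Go ahead and book the reader.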